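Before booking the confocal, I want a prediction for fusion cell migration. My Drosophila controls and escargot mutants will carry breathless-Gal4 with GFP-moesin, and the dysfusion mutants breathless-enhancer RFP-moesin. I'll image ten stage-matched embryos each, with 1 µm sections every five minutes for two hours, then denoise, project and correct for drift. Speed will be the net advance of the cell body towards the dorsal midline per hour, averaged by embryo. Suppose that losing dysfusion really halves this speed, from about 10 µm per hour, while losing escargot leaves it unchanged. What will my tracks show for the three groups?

Let's follow a fusion cell through the session. It sits at the tip of a dorsal branch, crawls towards the midline and is scanned once every five minutes. Could light or lack of oxygen slow it? With ordinary laser power and a gas-permeable mount, two hours at that interval is a mild exposure. The dysfusion embryos do carry a different reporter, but both reporters use moesin to outline the actin cortex and are normally well tolerated. A labelling effect would have to approach twofold to mimic or hide our difference. Brightness might change how many fine filopodia we see, but it should barely shift the position of the cell body.

Next we ask whether the cell is still migrating throughout the film. At 10 µm per hour it needs about 20 µm of travel, and a cell that arrives early would stop and lower our average. Starting the stage-matched embryos while the branches are still extending, well short of their partners, takes care of that. Individual steps are only about 0.4 to 0.8 µm, so they will look noisy, but our net displacement over two hours comfortably exceeds a rough positioning error of 1 µm.

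We should therefore see controls and escargot mutants advance about 20 µm, both averaging near 10 µm per hour, while dysfusion mutants advance about 10 µm, averaging near 5 µm per hour. On a plot of advance against time, the first two groups should overlap and the dysfusion tracks should have about half their slope.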